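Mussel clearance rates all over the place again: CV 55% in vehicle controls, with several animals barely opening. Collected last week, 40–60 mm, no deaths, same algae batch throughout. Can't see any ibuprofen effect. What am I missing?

Most likely you're mixing feeding and non-feeding animals, so the assay is mainly measuring whether they opened. Handling and short acclimation are the usual reasons. Recalculate the control CV without those you noted as barely open. If it falls to around 20–30%, you've found the main problem. At 55%, you'd need roughly 55 animals per group to detect a 30% change, so this doesn't yet tell you much about ibuprofen.

Give them two weeks at steady temperature and salinity, and standardise fasting at about 24 hours. Cut byssal threads rather than pulling them, or better, let each mussel attach to a tile that moves with it. Allow 30–60 minutes in the chamber, away from vibration and shadows, and add algae once valves are open. Screen out persistent non-feeders before allocation. After dosing, report the proportion open separately from clearance, since closure may itself be a response.

If open animals still vary, check algal density and mixing. For Isochrysis-sized cells, start near 15,000–20,000 cells/mL, as excess food reduces clearance and produces pseudofaeces. A mussel this size can clear several litres an hour, stripping a small beaker in minutes. Try 2 L with gentle aeration, sample every five minutes for 20–30 minutes, and fit only the straight part of log concentration against time, correcting against a mussel-free blank. A flattening curve suggests depletion or closure.

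Size also contributes, since 40–60 mm can mean a twofold range in pumping. Plot clearance against length, then narrow to a 5 mm band or include dry tissue mass as a covariate. Measuring each animal before and after exposure helps further.

Before dosing again, run ten mussels in plain water and ten in vehicle on two consecutive days. Closure only in vehicle means reducing solvent to 0.002% or avoiding it with sodium ibuprofen. If both groups stay shut, check ammonia and look for spawning, and collect a fresh batch if they've spawned.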